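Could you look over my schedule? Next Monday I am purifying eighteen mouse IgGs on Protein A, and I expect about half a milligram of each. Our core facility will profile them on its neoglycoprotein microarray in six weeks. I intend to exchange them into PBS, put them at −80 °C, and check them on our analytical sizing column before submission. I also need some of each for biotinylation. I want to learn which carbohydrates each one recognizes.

The change that matters most is adding a stabilizer before freezing. IgG frozen in PBS alone can acquire binding that passes for carbohydrate specificity, and your sizing column may show nothing wrong. Here is how I would proceed.

1. Purify an antibody against a known protein alongside the eighteen, and treat it identically throughout.
2. Neutralize the Protein A fractions immediately, since a few minutes in strong elution acid can cause similar artifacts. Follow with preparative size exclusion into PBS if you can.
3. Read the concentrations before adding anything. Keep a little of each antibody unfrozen, and ask the core to profile those references early.
4. Add 25 µL of 1 M trehalose per 100 µL of antibody, giving 0.2 M, and multiply the concentration by 0.8. BSA at 1% protects too, but it would interfere with biotinylation, absorbance readings and your column. Competition by trehalose is untested, so compare both stabilizers for any suspected glucose binder.
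5. Quickly freeze 20 µL portions and store them at −80 °C. Thaw each in water, once only.
6. Have the core run your control fresh, stored, and after several deliberate freeze–thaw cycles in bare PBS. Binding gained under stress identifies the unreliable spots on their slides.
7. Inspect those spots for every clone. Freezing damage can show on dinitrophenylated BSA and a Kdo trisaccharide. Acid damage can also show on highly charged glycosaminoglycans and a galactose disaccharide with one particular linker.
8. Doubt any signal that tracks charge, needs a single linker, or occurs in the control. Favor hits shared by related glycans.
9. Shelve clones that bind only unreliable spots. Since this could lose a real binder, repurify by size exclusion or re-express those you care about. Verify hits with another assay.

The evidence for this protection is narrow and does not cover long storage, so compare your six-week profiles with the early references.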